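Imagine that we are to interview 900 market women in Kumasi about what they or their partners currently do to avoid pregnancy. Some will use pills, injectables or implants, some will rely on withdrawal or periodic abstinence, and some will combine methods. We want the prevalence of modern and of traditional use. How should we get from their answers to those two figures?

Most people would ask one open question and count the replies. Call the resulting modern share S. Now describe and ask about every unmentioned method, including to apparent nonusers, and call the new share P. Each added woman is either a missed user or a false reporter, so

P − S = missed share + falsely added share.

At selected sites in Ghana, Nigeria, Kenya and DRC, this difference is usually a few percentage points, and implant and injectable reports can roughly double. Results differ between labs, so measure it in a local pilot.

One equation cannot fix two unknowns. With consent, therefore, compare clinic-record confirmation of prompt-only and spontaneous implant and injectable reports. Similar rates point to missed use of those methods, while much lower prompt-only rates suggest overreporting, though covert use may escape confirmation.

Next, let M, T and B be the modern-only, traditional-only and both-type shares. Modern prevalence is M + B. Traditional prevalence is T under most-effective-method coding but T + B under any-use coding. The traditional gains thus differ by the change in B, which can reverse which type gains more.

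Report both stages under both rules.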